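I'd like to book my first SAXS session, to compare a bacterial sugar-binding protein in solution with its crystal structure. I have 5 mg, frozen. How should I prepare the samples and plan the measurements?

Book SEC-SAXS at a synchrotron, with a short batch dilution series if time allows, and measure with and without sugar. These proteins often close around their ligand, so the crystal may match only one state. Your 5 mg is enough, and mail-in access is a good way to start.

1. Thaw a small portion now and check it by gel filtration. Sugar often copurifies with these proteins, so check for it by native mass spectrometry or ligand titration. Removing it can take extensive dialysis or unfolding and refolding.
2. Use a buffer the protein likes, such as 20 mM HEPES pH 7.5 with 150 mM NaCl. Adding 1–2% glycerol limits radiation damage, provided it doesn't bind your protein.
3. Allow about 1.5 mg for SEC-SAXS, enough for two 50 µL injections at 8–10 mg/mL and a repeat. Confirm the volumes and column with the beamline scientist, and spin samples for ten minutes before loading.
4. Run the sugar-free sample first. Then put sugar in both sample and running buffer, at 1 mM or at least twenty times the Kd, whichever is higher.
5. Allow another 1.5 mg for batch measurements at roughly 1, 2 and 4 mg/mL in each state, keeping the rest in reserve. Dialyse the protein and use that exact dialysate for blanks and dilutions, because small mismatches spoil subtraction.
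6. Collect over roughly q = 0.01–0.4 Å⁻¹. Before leaving, check for a straight Guinier region up to qRg of 1.3, steady Rg across the peak, and the expected mass.

Batch alone is fine if the protein is monodisperse, and is the usual choice on a laboratory source. If apparent Rg drifts with concentration, extrapolate to zero.

Before you go, add missing residues and tags to your model and calculate its curve with CRYSOL or FoXS, along with the opposite conformation if a homologue provides one. Closure may change Rg by only about 1 Å, so measure both states in one session and compare whole curves.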